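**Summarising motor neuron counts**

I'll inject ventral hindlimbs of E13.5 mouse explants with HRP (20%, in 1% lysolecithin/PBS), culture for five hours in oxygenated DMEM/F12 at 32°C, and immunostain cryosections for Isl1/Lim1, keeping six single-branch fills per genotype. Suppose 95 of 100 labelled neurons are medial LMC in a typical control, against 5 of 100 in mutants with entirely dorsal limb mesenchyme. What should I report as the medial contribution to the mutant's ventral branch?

The quantity these fills measure is the fraction of labelled LMC neurons that have medial identity. For the mutant, that is 5 out of 100, or 5%, compared with 95% in the control.

You might wonder whether those five cells are real, since HRP can spread to a neighbouring nerve and an occasional nucleus can be misclassified. Your control gives a rough sense of the scale, because about 5% of its labelled cells fall outside the expected division. Some or all of the mutant's medial cells could therefore be background. However, the control's exceptions could also be true stray projections, and error rates need not match between genotypes, so they do not provide a correction to subtract. You have already restricted the analysis to single-branch fills, and a few percentage points of error cannot explain a difference of 90 points.

Calculate the percentage separately for each embryo, then give the mean and spread for each genotype, along with the number of cells counted. The embryo is the replicate, so combine any fills from the same animal. These percentages describe the composition of the branch and do not tell you where the other medial axons went.

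If your six fills bear out these typical values, report that medial LMC neurons make up about 5% of the neurons labelled from the mutant ventral branch, versus about 95% in controls, leaving that branch almost entirely lateral.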